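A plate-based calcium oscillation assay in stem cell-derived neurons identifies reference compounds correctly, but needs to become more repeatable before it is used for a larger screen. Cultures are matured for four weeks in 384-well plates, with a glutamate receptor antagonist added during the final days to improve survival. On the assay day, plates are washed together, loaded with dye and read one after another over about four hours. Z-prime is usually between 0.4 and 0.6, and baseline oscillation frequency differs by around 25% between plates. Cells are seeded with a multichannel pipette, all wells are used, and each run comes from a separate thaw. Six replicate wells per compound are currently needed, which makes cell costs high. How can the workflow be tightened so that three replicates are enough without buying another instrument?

Stagger the washing and dye loading first. Neurons compensate for days of blockade and can become hyperactive on washout, so plates read over four hours are probably at different stages of rebound. Leave the antagonist on until each plate's turn, then give each identical timings, such as 60 minutes loading and 15 minutes equilibrating at reading temperature. Plotting existing baselines against read order will quickly test this. Rebound duration is uncertain, so follow one plate after washout and choose the steadiest reading window.

Next, record three to five minutes of baseline per well and normalise responses to that, then to same-plate vehicle controls. If plate maps show edge effects, fill the outer two rows and columns with medium only. Stripes suggest seeding variation, so remix the cells frequently. Pool vials from one lot for each thaw.

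Three replicates match six only if the well SD falls by about 30%, so verify this across three thaws. Otherwise, screen in triplicate with a looser threshold and retest hits.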